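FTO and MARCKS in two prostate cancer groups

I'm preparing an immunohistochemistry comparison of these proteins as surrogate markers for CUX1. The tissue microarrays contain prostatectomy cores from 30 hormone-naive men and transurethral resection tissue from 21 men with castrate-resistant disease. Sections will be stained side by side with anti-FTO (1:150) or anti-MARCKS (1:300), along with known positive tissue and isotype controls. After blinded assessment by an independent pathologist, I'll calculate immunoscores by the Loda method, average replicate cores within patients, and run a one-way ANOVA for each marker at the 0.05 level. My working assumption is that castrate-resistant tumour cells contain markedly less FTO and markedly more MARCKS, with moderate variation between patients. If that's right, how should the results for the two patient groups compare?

Let's follow a tumour cell into each block, because the two journeys differ. In a prostatectomy, it loses its blood supply as the vessels are tied, sits warm for perhaps an hour or two, and then waits while formalin penetrates the gland. Its ATP falls and its phosphorylation patterns change. In a transurethral resection, it stays perfused almost until the loop cuts, sits in irrigation fluid, and then fixes quickly in a small chip.

Does it still hold the protein it had in the patient? We are staining total FTO and MARCKS, and an energy-starved cell makes little new protein, while existing pools generally turn over across many hours or longer. MARCKS can move between membrane and cytosol within minutes as its phosphorylation changes, but it remains in the cell. That would matter for a phospho-specific or membrane-only score, and much less for overall staining. Slow fixation might weaken prostatectomy staining somewhat, exaggerating the MARCKS difference and shrinking the FTO difference. It would need to cause severe, widespread antigen loss to override marked changes, which is unlikely in routinely processed tissue.

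Now we put our cell beside the cautery loop. Within seconds its proteins coagulate, and it may lose staining or stain nonspecifically. But that damage is usually confined to a narrow, recognisable rim. A cell further inside is preserved, and those are the cells the pathologist would select and score. Most of the scored tumour would have to be burnt for this to drive the comparison.

So, if the assumption holds, we expect clearly lower FTO immunoscores, mainly nuclear, and higher MARCKS immunoscores, cytoplasmic and membranous, in the castrate-resistant group, with some overlap between patients. With two groups, each ANOVA is equivalent to a t-test. For 30 versus 21 patients, a difference of roughly 0.8 standard deviations gives about 80% power, so both marked differences should reach P below 0.05.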